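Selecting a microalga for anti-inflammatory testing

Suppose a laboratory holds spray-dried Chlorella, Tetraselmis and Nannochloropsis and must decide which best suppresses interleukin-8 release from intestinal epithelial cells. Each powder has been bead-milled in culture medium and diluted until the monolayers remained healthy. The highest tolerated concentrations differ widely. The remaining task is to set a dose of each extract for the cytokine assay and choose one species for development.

Doses taken from these limits could make an active species look useless, simply because too little was tested. Dried algae carry growth-medium residues that may cause much of their apparent toxicity. Once dissolved in a lysate, these cannot be spun or filtered out. Washing first may raise the tolerated dose a few-fold or by orders of magnitude, so no common correction factor works.

Gently suspend each powder at 10% w/v in isotonic culture medium, pellet at the lowest effective speed and save the supernatant. Repeat once. Restore the starting volume, bead-homogenise at 4°C, confirm breakage and clear at 200 × g for 10 minutes. Titrate washed and unwashed extracts tenfold from 1% to 0.0001% over the full assay exposure, refining near the threshold. Measure cytokines at about half the washed limit, confirming viability.

Salts are suspected, but the evidence is limited and algal compounds may contribute. Test the washes at powder-equivalent doses, and wash again if the last is toxic. Compare protein and pigment across fractions, since a depleted extract also looks gentler.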